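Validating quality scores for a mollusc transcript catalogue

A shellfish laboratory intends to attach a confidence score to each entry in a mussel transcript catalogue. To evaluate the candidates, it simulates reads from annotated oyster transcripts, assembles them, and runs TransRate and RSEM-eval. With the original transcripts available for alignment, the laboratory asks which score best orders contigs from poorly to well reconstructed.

Read-based scores and alignment accuracy answer different questions. A contig enclosed by a longer one may be accurate yet unnecessary, and probabilistic read assignment can strip it of support. Such contigs accumulate at the bottom of the scale, where they may govern which scorer appears superior. A sound evaluation therefore reports results with and without them.

Accuracy is calculated for reciprocal best alignments as F = 2PR/(P + R), where P divides correct bases by contig length and R divides them by transcript length. Unmatched contigs are counted apart. Scatterplots reveal the bottom band, initially defined by TransRate's minimum and by impact scores at or below zero. Containment and assigned reads help distinguish redundancy from misassembly.

Spearman correlations, with midranks for ties, are then obtained for the complete matched set and for the subset outside both bands. Both analyses are reported with band definitions, counts, and paired bootstrap intervals for the between-tool difference. An overall preference requires their agreement.

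A sparse band should change little. Evidence on how often rankings reverse is thin, so the check should be repeated for each assembler used.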